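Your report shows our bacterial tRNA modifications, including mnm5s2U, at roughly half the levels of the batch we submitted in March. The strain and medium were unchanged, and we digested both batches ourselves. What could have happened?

A similar drop across all modifications most likely means that less of the RNA was tRNA. Fragmented rRNA adds canonical nucleosides and dilutes the normalized values.

- Compare both undigested batches on a urea gel or Bioanalyzer, and repurify the tRNA if there is a smear or extra rRNA. More of the rRNA marker m6,6A would support this.
- Incomplete digestion can lower modified nucleosides preferentially. Redigest an aliquot with fresh enzymes and see whether levels rise.
- Our calibration or normalization could have shifted. Ask us to compare standards, canonical peak areas and calculations between runs.

Harvest stage is less likely to halve everything equally. Please send any remaining March RNA, digested alongside the new batch. If the gap persists in one run, the RNA differs; if it disappears, suspect digestion or measurement.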